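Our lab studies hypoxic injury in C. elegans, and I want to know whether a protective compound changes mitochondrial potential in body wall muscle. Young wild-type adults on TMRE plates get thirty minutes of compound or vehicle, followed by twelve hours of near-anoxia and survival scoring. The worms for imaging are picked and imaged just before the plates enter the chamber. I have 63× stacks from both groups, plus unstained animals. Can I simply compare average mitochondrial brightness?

**Best answer:** After severe hypoxia, TMRE stains mitochondrial protein aggregates as well as polarized mitochondria, even in wild-type muscle. Those puncta can raise the average and disguise depolarization, so in worms imaged after exposure they should be excluded and counted separately.

Your worms are imaged before the plates enter the chamber. They have never been hypoxic, and such puncta are rare in normoxia, so the ordinary comparison is appropriate. You can proceed as follows.

1. Confirm that both groups had the same dye loading, laser power and detector settings, and that the stacks are unsaturated. Clipped pixels would shrink any real difference.
2. Measure background in the matched unstained animals and subtract that constant from every image.
3. Choose individual in-focus slices through the muscle, ideally with the treatment labels hidden. Avoid measuring maximum projections, which favor the brightest pixels.
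4. Segment the mitochondria permissively, using the same rule for compound and vehicle. A strict threshold would discard dim mitochondria, which are exactly the ones you need if the compound lowers potential. View the overlays to make sure the masks follow muscle mitochondria.
5. Calculate the mean intensity over the whole mitochondrial mask, giving one value per worm. You do not need a spot removal step.
6. Divide each value by the average for that day's vehicle controls. Compare the groups using worms as the observations, and repeat on independent days.
7. Treat some stained worms with an uncoupler such as FCCP and confirm that the signal collapses. This shows that your staining responds to potential.

With comparable loading at a nonquenching dye concentration, a dimmer signal in treated worms supports lower potential at the time hypoxia would begin. Report it as relative TMRE fluorescence alongside your survival scores.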